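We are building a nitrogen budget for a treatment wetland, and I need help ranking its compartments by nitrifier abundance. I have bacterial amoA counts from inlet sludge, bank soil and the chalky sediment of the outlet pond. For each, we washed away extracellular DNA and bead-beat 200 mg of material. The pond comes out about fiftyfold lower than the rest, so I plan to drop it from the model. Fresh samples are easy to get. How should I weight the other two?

Keep the pond until you have checked recovery. Solids present during lysis often help with sludge and soil, but even 200 mg of sediment can lose far more DNA than its attached cells add. That could create your gap.

Because laboratories see inconsistent effects, spike fresh replicates from every compartment with whole gram-negative and gram-positive cells. Wash, remove solids at 500×g, and pellet cells at 10,000×g. Compare pellet, solids and both together under identical chemistry. Wherever the pellet outperforms the combination, re-extract with the solids kept separate. Then remeasure amoA and assign weights.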